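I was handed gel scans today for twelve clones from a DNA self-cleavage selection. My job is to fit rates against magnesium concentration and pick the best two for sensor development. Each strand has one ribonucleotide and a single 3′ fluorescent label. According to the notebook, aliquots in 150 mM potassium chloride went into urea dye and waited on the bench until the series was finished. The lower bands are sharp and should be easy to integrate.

Before fitting anything, I need to know that those bands are cut DNA. Potassium and magnesium went into the dye, where guanine-rich strands can fold within minutes despite the urea. A compact, intact strand can run where the product should, so I could end up ranking clones by folding. Magnesium dependence would fit either explanation, and one label shows me only one end.

I can't tell how likely this is, because its frequency hasn't been established. Guanine runs would make me warier, but real catalysts have them too.

I'll ask for the candidates with a different dye on each side of the ribonucleotide. Cleavage will separate the colors into two fragments, whereas folding will keep both in the fast band.

For clones that pass, I want fresh time courses. Each aliquot gets twofold EDTA over magnesium, ethanol precipitation, a 70% ethanol wash, and 7 M urea with EDTA and no added salt. It then gets five minutes at 90 °C and goes directly into the well. I'll fit only those data. If nothing passes, I'll recommend reselecting from an early pool with this workup.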